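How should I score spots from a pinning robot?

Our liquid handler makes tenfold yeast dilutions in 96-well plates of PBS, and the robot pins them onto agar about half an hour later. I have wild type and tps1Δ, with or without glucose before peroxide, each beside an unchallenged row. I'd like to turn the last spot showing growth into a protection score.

Best answer: Fill the wells with 1 M sorbitol and repin before scoring. In PBS, tps1Δ cells may die while waiting, apparently through hypoosmotic shock. Spots then reflect both peroxide and dilution. Your unchallenged row corrects for this only if challenged cells suffer the same fractional loss, so apparent glucose protection could be false.

Evidence across yeasts is thin. For every strain and treatment, hold cells in sorbitol, PBS and growth medium for the full robot run, then spread and count. Keep a diluent only if its counts match those from medium throughout.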